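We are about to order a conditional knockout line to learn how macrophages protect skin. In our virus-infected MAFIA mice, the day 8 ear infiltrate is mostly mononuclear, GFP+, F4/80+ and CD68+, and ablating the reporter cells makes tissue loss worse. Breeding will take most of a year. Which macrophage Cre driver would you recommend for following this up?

Most people would choose a monocyte/macrophage driver straight away, but it could miss your protective cells. Ly6G+ cells, probably not monocyte-derived, can show all four features, dominate late and be removed by MAFIA ablation. Before ordering, stain CD11b+ singlets for Ly6C and Ly6G (clone 1A8), and count both subsets with and without ablation. Check CX3CR1 in separate reporter mice if available. Then compare tissue loss after anti-Ly6G and isotype treatment. If removing Ly6G+ cells reproduces the damage, reconsider your target. If they are rare, go ahead with a macrophage driver.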